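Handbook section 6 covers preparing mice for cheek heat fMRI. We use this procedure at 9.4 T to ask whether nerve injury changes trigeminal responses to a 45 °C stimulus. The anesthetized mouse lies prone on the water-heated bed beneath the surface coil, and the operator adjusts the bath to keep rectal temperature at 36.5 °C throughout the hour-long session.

1. Calibrate thin fiber-optic probes inside the magnet, because the field can shift readings by several degrees.
2. Most importantly, measure between skin and bed directly over the pipes, with the mouse in the bore and its core stable. This patch replaces heat lost everywhere else, so it can reach a noxious 44–47 °C despite a normal rectal reading and a back near 35 °C.
3. Log mid-trunk contact, front contact, back, scalp and air separately, because averages bury the peak.
4. If any contact exceeds about 39 °C, suspend the mouse on a grid in a chamber with separately heated floor and shell. Air near 36 °C removes the need for a hot bed.
5. Confirm that rectum, back and belly stay within about 0.5 °C of target, which shows that warming is even.
6. Measure the stimulus at the cheek and compare it with the belly, since the bed may be the hotter of the two.

Bed heat might dampen evoked responses, although this is untested in fMRI. Temperatures vary widely between setups, so recheck after hardware changes.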